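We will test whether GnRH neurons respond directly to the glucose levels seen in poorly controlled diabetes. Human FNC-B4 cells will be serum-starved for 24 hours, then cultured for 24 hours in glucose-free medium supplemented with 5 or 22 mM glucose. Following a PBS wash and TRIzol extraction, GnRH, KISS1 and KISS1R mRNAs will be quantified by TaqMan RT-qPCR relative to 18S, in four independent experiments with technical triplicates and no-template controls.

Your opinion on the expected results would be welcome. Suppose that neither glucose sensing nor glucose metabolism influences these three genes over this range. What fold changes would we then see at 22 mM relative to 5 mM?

With glucose sensing and metabolism excluded, a difference between the groups would need some other route. Serum starvation, culture time, washing and extraction are shared. The remaining candidate is osmolarity, because the design has no osmotically matched control.

The extra 17 mM glucose adds about 17 mOsm/L to a medium of roughly 300 mOsm/L, an increase of about 6%. Even if glucose were completely unable to enter, the cells would initially shrink by only a few percent, which ordinary volume regulation can correct in minutes to hours. Glucose does enter through its transporters, reducing the effective gradient further. Robust hypertonic transcriptional responses are usually provoked with additions of roughly 100 mOsm/L or more. For osmolarity to matter here, these three genes would have to be unusually sensitive to a small change and remain altered a full day later. Nothing in the proposal gives reason to expect that. A control with 5 mM glucose plus 17 mM mannitol is conventional and inexpensive, but its absence does not alter the prediction.

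The same small change should leave 18S abundance essentially unaffected. Each target's Ct relative to 18S should therefore be the same in both media, giving a ΔΔCt near zero and a fold change, 2^(−ΔΔCt), near one. Individual experiments will scatter. As a rough guide, a difference of 0.3 to 0.5 cycles produces apparent changes between about 0.7-fold and 1.4-fold, with more noise for any transcript near the detection limit. Average the technical triplicates and analyse ΔCt values with the four independent experiments as the replicates.

**Under your supposition, GnRH, KISS1 and KISS1R should each show a fold change of approximately 1.0 at 22 mM relative to 5 mM, with no consistent shift across experiments.**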